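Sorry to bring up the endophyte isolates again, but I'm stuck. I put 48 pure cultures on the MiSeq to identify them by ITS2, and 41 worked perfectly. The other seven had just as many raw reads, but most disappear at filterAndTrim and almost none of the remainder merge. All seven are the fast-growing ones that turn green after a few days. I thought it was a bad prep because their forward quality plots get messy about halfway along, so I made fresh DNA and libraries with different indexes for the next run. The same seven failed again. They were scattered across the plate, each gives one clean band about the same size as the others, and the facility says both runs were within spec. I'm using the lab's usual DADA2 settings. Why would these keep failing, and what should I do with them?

They sound like Trichoderma, whose forward ITS2 reads can collapse in quality about halfway along, for reasons that are unclear. The bad tails make reads fail filtering and merging, so another prep won't help, and loosening maxEE alone is unlikely to.

- Remove primers and read-through with cutadapt, then run all 48 through paired-end Trimmomatic with SLIDINGWINDOW:5:20, which cuts each read where its quality drops. Filter surviving pairs with truncLen=0, maxN=0, maxEE=c(2,2), truncQ=2 and minLen=50. Relearn errors, denoise, and check that most pairs now merge for every isolate.
- If trimming leaves too little overlap, try forward reads alone, truncated just before quality drops, then denoise and BLAST the dominant sequence. That should give you the genus.
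- For species names, Sanger sequence tef1 and rpb2 from your existing DNA, since ITS rarely separates Trichoderma species. If they prove to be Penicillium, use beta-tubulin, or calmodulin for Aspergillus.

Meanwhile, a tape mount of the conidiophores will distinguish those three genera in minutes.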